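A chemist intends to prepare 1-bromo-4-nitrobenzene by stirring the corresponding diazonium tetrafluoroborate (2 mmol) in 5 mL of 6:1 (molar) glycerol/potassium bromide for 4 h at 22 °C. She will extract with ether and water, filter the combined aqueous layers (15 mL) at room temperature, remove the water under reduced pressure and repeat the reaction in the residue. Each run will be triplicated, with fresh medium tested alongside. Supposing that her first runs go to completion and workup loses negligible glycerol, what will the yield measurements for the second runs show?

Recovering a medium by evaporating its aqueous extract works when its components are water-soluble and involatile, and when the reaction neither exhausts them nor leaves much behind. Glycerol and potassium bromide have the first two properties. Here, however, the medium is also a reagent, and each run generates a salt.

That salt is potassium tetrafluoroborate, up to 2 mmol or about 250 mg, which ether will not remove. Unlike the sodium salt, it is poorly soluble in water, at roughly 5 g/L at room temperature. Even 15 mL of pure water would hold only about 75 mg, and the large excess of potassium from KBr should depress that further, although glycerol shifts the exact figure. Most will therefore precipitate and be caught by the filtration. The remainder is a very weak nucleophile that the substrate already supplies in larger quantity, so it has little scope to interfere.

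Bromide depletion is the next consideration. Taking a rough density of 1.35 to 1.4 g/mL, 5 mL of medium contains about 10 mmol of KBr. The first run consumes at most 2 mmol, leaving about 8 mmol, or four equivalents, for the second. This could slightly slow the reaction or favour competing reduction, but bromide would become limiting only after several cycles.

Glycerol also holds water tenaciously, and a substantially wet residue would dilute the bromide and alter the solvent. Thorough evaporation should leave only a few percent, however, and this diazonium salt hydrolyses very slowly at 22 °C, so little product should be diverted to the phenol.

The second runs should give yields close to those in fresh medium, at most a few percentage points lower as a rough estimate, and possibly within the scatter of the triplicates. The medium should be reusable as planned, with KBr replenishment becoming useful only if recycling continues for further rounds.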